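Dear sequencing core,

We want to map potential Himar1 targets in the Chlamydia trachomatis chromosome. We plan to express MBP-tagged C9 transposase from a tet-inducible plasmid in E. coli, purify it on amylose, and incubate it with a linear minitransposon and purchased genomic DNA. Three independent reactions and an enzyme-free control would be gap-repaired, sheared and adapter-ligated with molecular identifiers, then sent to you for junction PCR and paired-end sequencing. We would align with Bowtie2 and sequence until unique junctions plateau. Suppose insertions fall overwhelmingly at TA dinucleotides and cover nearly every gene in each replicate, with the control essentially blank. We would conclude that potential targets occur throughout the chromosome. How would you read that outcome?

The claim concerns where Himar1 can insert in purified DNA, so the main question is whether anything other than transposition could produce the pattern. Ligation chimeras and mispriming can create false junctions, but they would not fall overwhelmingly at TA dinucleotides, and they should also appear without enzyme. The expected TA preference and a blank control together argue strongly against both.

Stray DNA deserves consideration. Transposase purified on amylose may carry E. coli DNA or expression plasmid, and purchased chlamydial DNA may contain material from the host cells used to grow it. These would compete as targets and consume reads, but they are too different in sequence to produce alignments across nearly every chlamydial gene. Any ambiguity would be concentrated in conserved regions such as the ribosomal RNA genes. A copurifying nuclease could generate breaks absent from the control, but would not explain precise joins between transposon ends and TA sites.

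Amplification bias and local sequence preferences could make some sites look more favoured than others. However, molecular identifiers limit duplicate counting, sequencing to a plateau addresses undersampling, and the conclusion does not require equal use of all sites. Broad coverage is also physically plausible, since a chromosome of about one megabase with nearly 59 percent A and T should contain, as a rough estimate, dozens of TA sites per typical gene.

Insertions in essential genes would be suspicious in a library of living mutants, but nothing here has to survive. Those genes should accept insertions much like any others. Delivery, nucleoid packing and viability would limit mutagenesis inside Chlamydia, but a statement about potential targets makes no claim about them.

The outcome would support, with high confidence, the reading that potential Himar1 targets occur throughout the chromosome. The risk of an artefact producing that whole pattern is low, so go ahead as planned.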